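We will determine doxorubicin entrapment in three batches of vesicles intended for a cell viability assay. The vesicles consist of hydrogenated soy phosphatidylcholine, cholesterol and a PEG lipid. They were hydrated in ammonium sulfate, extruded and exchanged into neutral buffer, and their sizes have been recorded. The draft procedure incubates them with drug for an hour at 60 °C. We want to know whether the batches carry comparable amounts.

Loading will proceed at 60 °C in neutral buffer as drafted. Heat is a concern for Span 60/cholesterol/Solutol niosomes, which admit doxorubicin at room temperature and appear to lose their gradient when warmed. The present vesicles are made from a rigid, saturated phospholipid. They retain their gradient well enough during heating and need the warmth to admit drug at a useful rate, so neither temperature nor buffer needs changing.

After incubation, each batch will be cooled and a portion reserved for total drug. Free drug will be removed from a second portion on a size-exclusion column. Both portions will be dissolved in the same solvent and read by absorbance against matched standards. Percent entrapment will equal 100 times the drug in the liposome fraction divided by the total drug applied, after correction for dilution.

A drug-only sample will confirm that free doxorubicin stays out of the liposome fraction. We will report each batch's value with the mean and range, and base cell doses on the measured content of the purified liposomes.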